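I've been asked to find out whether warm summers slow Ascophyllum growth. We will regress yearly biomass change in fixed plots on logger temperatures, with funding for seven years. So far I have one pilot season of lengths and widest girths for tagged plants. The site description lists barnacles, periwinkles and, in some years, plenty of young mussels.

Those young mussels worry me. They would pad the widest girth, and if settlement tracks temperature, my regression could find a false climate effect. Teasing apart their threads would snap shoots and create losses of my own making.

I'll restart the baseline with length L and circumference c taken 2–3 cm above the holdfast, fitting ln(mass) = a + b ln(Lc) on cleaned plants from outside the plots. I can tolerate extra scatter to keep years comparable. The size of the mussel bias is unquantified, so I'll score fouling alongside temperature.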